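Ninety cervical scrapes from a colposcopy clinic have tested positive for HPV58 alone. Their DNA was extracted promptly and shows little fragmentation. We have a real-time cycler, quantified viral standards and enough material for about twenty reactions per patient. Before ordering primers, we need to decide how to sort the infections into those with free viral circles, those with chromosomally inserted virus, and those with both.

Suppose a sample contains C intact circles and I integrated copies sharing one disruption. Both usually retain E6/E7, which therefore counts C + I. An amplicon interrupted by the disruption counts only C, giving the ratio C/(C + I). An amplicon anywhere else counts C + I and gives one, even if every copy is integrated.

Detection thus depends on coverage. A 100-base target watches a sliver of a nearly 8 kb genome, and even several in E1 and E2 leave gaps and ignore the late genes.

It follows that you should span E1, E2, E4/E5, L2 and L1 with five nearly gapless HPV58-specific amplicons of 1–2 kb. Random fragmentation affects longer templates more, so make the E6/E7 reference similarly long. Quantify each separately, using hydrolysis probes, longer extension and individual standard curves.

Only interrupted tiles carry the signal, so take R as the smallest tile/reference ratio. Subject to intact controls, read R above 0.9 as presumed episomal, 0.1–0.9 as mixed, and below 0.1 as integrated.

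The same reasoning sets the limits. A large C masks I, full-length tandem integrants can preserve every tile, and deleted episomes mimic integration.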